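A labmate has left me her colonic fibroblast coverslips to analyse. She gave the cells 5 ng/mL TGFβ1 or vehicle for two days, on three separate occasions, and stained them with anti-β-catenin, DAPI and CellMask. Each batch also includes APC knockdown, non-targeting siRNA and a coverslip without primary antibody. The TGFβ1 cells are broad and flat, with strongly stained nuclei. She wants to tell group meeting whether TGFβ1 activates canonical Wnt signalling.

A nucleus gets brighter when β-catenin rises throughout the cell, but a proportional rise leaves its brightness relative to the cytoplasm unchanged. TGFβ can produce such a general increase, "active" β-catenin included, without engaging Wnt transcription. Her TGFβ1 and APC coverslips could thus have equally bright nuclei for different reasons.

I will draw nuclei from DAPI and take the rest of each CellMask outline as cytoplasm. After correcting both means with the corresponding no-primary values, I will divide nucleus by cytoplasm for every cell. Batch medians will give me three treatment–vehicle pairs, which I will present with both intensities. Because the treated cells have spread, I will also try a narrow perinuclear ring as the denominator.

I expect APC knockdown to push the ratio above its siRNA control. If TGFβ1 also pushes it up, activation is plausible. If everything brightens and the ratio stalls or dips, her slide should say "accumulation without nuclear enrichment".

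Not every group finds the same thing, so we should test our answer with a serum-matched TOP/FOP assay.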